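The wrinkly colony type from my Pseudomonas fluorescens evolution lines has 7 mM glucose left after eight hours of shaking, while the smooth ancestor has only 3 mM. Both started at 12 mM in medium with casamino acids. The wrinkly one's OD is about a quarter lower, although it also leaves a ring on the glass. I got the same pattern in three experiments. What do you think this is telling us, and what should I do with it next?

My best bet is that the wrinkly type oxidises less glucose to gluconate, perhaps because clumped cells get less oxygen. It removed 5 mM against the ancestor's 9, a bigger gap than OD suggests, and counting the ring would widen that difference per cell. Gluconate keeps all six carbons but escapes glucose assays, so the ancestor hasn't necessarily consumed more. Slower growth or greater reliance on casamino acids could also contribute.

1. Sample both types every two hours for glucose, gluconate, 2-ketogluconate and pH. Start with any saved supernatants.
2. Harvest parallel flasks, ring included, for total protein, since OD undercounts wrinklies.
3. If the ancestor's extra acids approach 4 mM, oxidation explains the gap. Otherwise, plot sugar consumed (the fall in glucose plus both acids) against protein. Overlapping curves suggest slower growth, while separate ones warrant measuring amino acid use.

If the difference holds, test a cellulose-deficient wrinkly derivative to see whether clumping causes it.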